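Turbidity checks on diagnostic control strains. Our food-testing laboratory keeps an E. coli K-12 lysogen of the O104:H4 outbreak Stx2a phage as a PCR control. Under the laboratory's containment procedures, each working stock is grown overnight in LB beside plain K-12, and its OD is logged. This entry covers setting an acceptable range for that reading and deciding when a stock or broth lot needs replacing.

Overnight turbidity reflects growth minus lysis. This lysogen can double normally, then drop in early stationary phase to about 10-30% of the parent's final OD, apparently through spontaneous induction.

1. Log 24-hour curves before setting limits, because endpoints hide peaks.
2. In each broth, compare phage-to-chromosome qPCR ratios between exponential starter and final whole culture. A large increase with falling OD points to induction, so the broth may be fine.
3. Validate every control separately, because evidence is narrow and phages differ. Uninduced 933W lysogens may release no detectable phage.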